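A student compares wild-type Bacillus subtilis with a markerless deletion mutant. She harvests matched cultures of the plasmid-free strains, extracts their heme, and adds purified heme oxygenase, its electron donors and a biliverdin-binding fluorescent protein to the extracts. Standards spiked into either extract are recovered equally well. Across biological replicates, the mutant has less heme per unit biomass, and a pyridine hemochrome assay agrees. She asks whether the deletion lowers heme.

**1. When can a heme-consuming sensor misrepresent a deletion's effect?**

It can do so when living cells carry it. The oxygenase may disturb heme balance differently in each genotype, and a leaky promoter can supply enzyme without inducer. A deficit can then appear by fluorescence and chemistry, persist in uninduced cultures, and still become an increase in cells lacking the sensor.

**2. Could that have happened in her cultures?**

No. Her strains grew without any sensor, and the enzyme first met their heme after extraction. There were no living cells left to adjust heme synthesis, uptake or breakdown. Consumption in the tube is simply the detection reaction, so her measurements already describe sensor-free cells. Empty-vector cultures and a leakage blot would add nothing.

**3. How should she analyze and report the result?**

She should calculate R = mutant heme / wild-type heme from the normalized values, with a confidence interval from her biological replicates. If the interval lies below one, she can report that the deletion lowers heme under these growth conditions.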